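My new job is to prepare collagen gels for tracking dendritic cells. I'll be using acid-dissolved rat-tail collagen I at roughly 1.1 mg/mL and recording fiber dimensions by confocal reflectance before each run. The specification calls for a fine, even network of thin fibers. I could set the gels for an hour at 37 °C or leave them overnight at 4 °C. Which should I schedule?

I first need to know whether anyone wants tissue-sized bundles. If they did, plain warm gelation would leave the fibers too fine, and I would pilot crowding with 8 kDa polyethylene glycol in cell-free gels.

This specification asks for thin fibers, however, and dilute collagen ordinarily forms just such a mesh at 37 °C. I have no reason to add a crowding agent or wait overnight. I'll schedule the hour in the incubator, wash twice with PBS and take the reflectance images as planned.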